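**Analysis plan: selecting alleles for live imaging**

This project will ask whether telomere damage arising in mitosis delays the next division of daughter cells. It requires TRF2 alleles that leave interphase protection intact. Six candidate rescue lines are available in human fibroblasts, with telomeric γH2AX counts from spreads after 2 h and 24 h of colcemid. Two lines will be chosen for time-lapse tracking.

Eligibility will depend on untreated interphase nuclei, scored for every allele once knockdown and wild-type rescue have validated the assay. We will calculate mutant minus wild-type rescue means within each assay and replicate.

An interphase excess will exclude an allele. Normal nuclei with a 2 h excess will qualify it as showing accelerated mitotic deprotection. Excluding on 2 h counts could discard our best candidates, because a substitution may shorten the usual four-hour lag before arrested telomeres lose protection.

Since evidence for that timing is limited, selected lines will also undergo G2 scoring and shorter arrests.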